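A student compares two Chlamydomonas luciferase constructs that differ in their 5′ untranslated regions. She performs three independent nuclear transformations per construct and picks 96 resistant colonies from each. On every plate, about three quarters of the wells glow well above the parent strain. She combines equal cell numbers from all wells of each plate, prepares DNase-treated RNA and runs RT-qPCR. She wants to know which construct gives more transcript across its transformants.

**1. What is the usual approach, and when does it fail?**

Pooling unselected colonies averages out position effects, but often most colonies are silent. Expressers range from under 5% to about 80%. When they are rare, background can flatten mRNA differences that luciferase still detects. One then screens equal numbers of clones and extracts RNA from the best few per construct.

**2. Does that apply to her pools?**

It does not, because about three quarters of the clones express with both constructs. She should keep her pools. Choosing only the brightest clones would sacrifice the population average she wants.

**3. How should she finish?**

For each pool, she calculates ΔCq as transgene Cq minus reference Cq. She subtracts the control construct's mean ΔCq to get ΔΔCq and reports 2^(−ΔΔCq), with transformations as replicates and the fraction expressing listed separately. Evidence on pooling is limited and differs between labs, so she should confirm that amplification is well clear of parental and no-reverse-transcriptase controls and that mRNA follows luminescence.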